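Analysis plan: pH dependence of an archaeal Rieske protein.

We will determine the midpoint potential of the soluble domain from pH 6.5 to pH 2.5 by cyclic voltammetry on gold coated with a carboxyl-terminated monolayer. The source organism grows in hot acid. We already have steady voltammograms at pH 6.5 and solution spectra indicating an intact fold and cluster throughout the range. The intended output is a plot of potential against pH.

The plot will cover only the range validated on this monolayer. Neither habitat nor solution spectra can set that range, since acid may permanently inactivate the protein once it is adsorbed. A single-film titration would carry such damage into all subsequent points.

**Acquisition.** Core measurements at pH 6.5 come first. Each further half-unit decrease gets its own film, which is then returned to pH 6.5.

**Inclusion.** We will compute R = area after return / area before exposure, using baseline-subtracted peaks. Control films will undergo matching exchanges at constant pH. A midpoint qualifies only if its wave is well defined and R lies within the control scatter. Unrecovered films will be discarded.

**Diagnosis.** At the first failing pH, we will recheck solution circular dichroism and visible absorption, then repeat with a retaining membrane and added salt. Persistent failure with normal spectra will implicate the interface. Surface infrared spectra will show whether protein remains.

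**Interpretation.** Structural distortion will be described as probable at most, because supporting evidence is sparse and orientation also affects infrared bands.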